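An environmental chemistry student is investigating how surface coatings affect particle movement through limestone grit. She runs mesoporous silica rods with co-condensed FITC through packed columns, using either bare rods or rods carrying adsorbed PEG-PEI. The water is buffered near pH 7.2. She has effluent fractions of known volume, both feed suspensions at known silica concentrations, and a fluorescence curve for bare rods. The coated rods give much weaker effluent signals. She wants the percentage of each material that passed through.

**Question 1. Do the weaker signals establish that the column retained more coated rods?**

No. Signal depends on brightness as well as amount, and PEG-PEI can reduce brightness roughly 5- to 20-fold in neutral buffer. With fivefold dimming, complete passage would look like 20% passage on her curve. Expecting a cationic surface to repel protons and brighten fluorescein is misleading, because surface charge does not reveal conditions around embedded dye. Proton trapping by PEI is the proposed cause, although amine quenching and dye loss remain possible.

**Question 2. How should she obtain the percentages?**

She must put the dye into a common environment and calibrate each material against itself.

1. Prepare a dilution series from each feed in particle-free column effluent, keeping some of that effluent as a blank.
2. Bring fractions, standards and blanks to 1 M NaOH, using the same proportions throughout, and rock overnight to dissolve the silica.
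3. Read them together at about 490 nm excitation and 520 nm emission.
4. Fit each series against its concentrations before NaOH addition. Calculate concentration = (signal − blank)/slope with the matching slope.
5. Multiply each concentration by its original fraction volume and add the masses. Percentage passage is 100 × total effluent mass/mass applied.

This measures total dye, so a trace signal could represent leaked label rather than intact rods.

**Question 3. How can she check the size and source of the dimming?**

The expected range rests on sparse evidence and may change with buffer or polymer loading. She should give bare rods the same incubation and washes as coated rods, saving the supernatants to check for dye. At equal silica concentration and one gain, she calculates R = (coated − blank)/(bare − blank), before and after digestion. Recovery towards 1 indicates an effect of the dye's surroundings, whereas a lasting shortfall suggests dye loss.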